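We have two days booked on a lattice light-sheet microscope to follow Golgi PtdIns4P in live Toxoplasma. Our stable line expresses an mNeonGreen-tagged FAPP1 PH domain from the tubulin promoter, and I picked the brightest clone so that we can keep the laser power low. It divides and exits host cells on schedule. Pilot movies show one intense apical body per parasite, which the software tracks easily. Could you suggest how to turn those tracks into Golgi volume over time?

Check that body's identity first. Abundant, tight-binding FAPP1 can create an apical cluster of undersized vesicles carrying dense granule cargo, even while growth stays normal. You could be tracking that cluster.

Before your session, stain your clone and probe-free parasites for GRA3. Score granules as dispersed, clustered or absent from GRA3 alone, especially since fixation disperses FAPP1. Excess clustering in your clone indicates the artefact. Switch to weaker-binding GOLPH3 or a dimmer clone, and film only at brightness levels where GRA3 matches the controls. Confirm Golgi identity with TgSORTLR before measuring volumes.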